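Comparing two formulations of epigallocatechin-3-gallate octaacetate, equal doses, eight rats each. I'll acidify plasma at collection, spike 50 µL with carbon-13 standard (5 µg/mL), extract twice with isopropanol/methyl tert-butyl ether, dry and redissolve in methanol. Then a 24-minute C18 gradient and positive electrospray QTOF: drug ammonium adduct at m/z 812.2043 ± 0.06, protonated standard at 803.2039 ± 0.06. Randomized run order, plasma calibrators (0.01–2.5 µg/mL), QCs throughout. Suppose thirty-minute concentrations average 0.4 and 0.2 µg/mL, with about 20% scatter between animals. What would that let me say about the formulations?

Quantification rests on the ratio of drug signal to labelled standard. The two extract and elute together, so the standard tracks recovery and much of the ion suppression, while plasma calibrators convert the ratio to concentration. Acidification protects the acetate esters after collection.

Here the drug is read as an ammonium adduct and the standard as a protonated ion, so a shift in adduct formation would not cancel perfectly. Could that manufacture a twofold difference? It would have to affect one formulation's samples selectively. All samples are rat plasma, extracted alike and separated in the same mobile phase, which largely sets the ammonium supply. Randomization spreads any drift across both groups, and the QCs would expose a large shift. It is not a credible explanation for this gap.

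Both means lie well inside the calibration range. With 20% scatter, the standard deviations are about 0.08 and 0.04 µg/mL. Eight rats per group gives a standard error of roughly 0.03 µg/mL for the difference, so the 0.2 µg/mL gap is about six standard errors.

I could say that the first formulation gives about twice the plasma concentration of intact octaacetate at thirty minutes, with a rough 95% confidence interval of 1.6 to 2.5 times. Whether that reflects faster absorption or greater total exposure is a question for the full concentration-time curves.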